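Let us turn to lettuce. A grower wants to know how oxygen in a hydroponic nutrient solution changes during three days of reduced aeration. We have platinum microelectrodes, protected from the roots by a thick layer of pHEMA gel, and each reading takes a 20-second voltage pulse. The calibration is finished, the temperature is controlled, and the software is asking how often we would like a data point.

Many of you will say every few minutes, as soon as the oxygen we consumed has been replaced. But replenishment does not guarantee a stable electrode. Under this gel, repeated pulses can make the current grow, by half or more in a day if you read every two minutes. The roots could be running short of oxygen while your trace looks reassuring.

So think of each reading as costing about a tenth of a percent in upward drift. Suppose we accept 6%. Six divided by 0.1 gives sixty pulses. Spread those over 4,320 minutes and we should wait at least 72 minutes between readings. Notice that a longer experiment forces a longer wait.

That cost is only a rough estimate, so we rehearse. We put three sensors on our schedule and three on an hourly one, for three days in plant-free, protein-free solution at steady oxygen and temperature. Divide each sensor's fitted percentage gain by its pulse count. If the groups agree, use that cost to set the final interval.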